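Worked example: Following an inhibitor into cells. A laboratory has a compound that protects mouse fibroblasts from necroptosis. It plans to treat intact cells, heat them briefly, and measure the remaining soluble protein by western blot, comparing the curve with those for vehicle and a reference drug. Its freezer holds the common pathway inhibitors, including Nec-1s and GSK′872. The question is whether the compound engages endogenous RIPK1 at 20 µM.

A cellular thermal shift assay needs a reference that visibly moves the protein being tested. That requirement causes trouble for RIPK3, whose standard inhibitor GSK′872 binds the purified kinase but gives no detectable shift in cells. RIPK3 binding is therefore decided with recombinant protein. Here the target is mouse RIPK1, which Nec-1s does stabilize in cells, so the laboratory should proceed as planned.

1. Divide one culture among vehicle, 20 µM test compound and 20 µM Nec-1s. Match the solvent concentration and cell density, and incubate for one hour.

2. Dispense equal aliquots into PCR tubes, keeping each treatment present. Heat for three minutes at temperatures spanning 44–52 °C, and retain an unheated aliquot from each condition.

3. Cool the tubes and lyse all samples identically, for example by repeated freezing and thawing with protease inhibitors. Centrifuge in the cold to remove aggregates, and collect the supernatants without disturbing the pellets.

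4. Blot equal volumes for RIPK1, keeping the signal within the detector's linear range. Divide each band's intensity by that of its own unheated sample.

5. Plot the soluble fraction against temperature and fit a sigmoid to find the midpoint. Widen or recenter the range if it misses part of the vehicle transition. Calculate each shift as the treated midpoint minus the vehicle midpoint.

6. Repeat with independent cultures, and compare the shifts with the variation between runs.

Read the Nec-1s curve first. If it has moved to higher temperatures, the assay is working, and reproducible stabilization by the test compound supports cellular RIPK1 engagement. An unchanged test curve then means that no engagement was detected under these conditions. If Nec-1s has not moved, check the stock, the heating and the blot before interpreting anything. No purified protein is needed to answer this question, and the conclusion should be reported for RIPK1 alone.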